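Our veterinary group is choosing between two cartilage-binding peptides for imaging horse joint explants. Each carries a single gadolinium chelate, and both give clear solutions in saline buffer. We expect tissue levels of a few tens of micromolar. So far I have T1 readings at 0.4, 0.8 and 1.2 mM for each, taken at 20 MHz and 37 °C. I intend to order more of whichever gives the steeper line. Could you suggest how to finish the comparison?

Extend both series before ordering. A steeper line at those concentrations could simply identify the peptide that self-associates more. Assemblies tumble slowly, which can roughly double relaxivity, but that advantage disappears on dilution. Clear solutions do not rule this out.

From stocks assayed for Gd, make about eight concentrations between 0.02 and 2.5 mM, solubility permitting. Replicate the buffer blank and the lowest concentrations, since the difference between their rates is small. Work out r1 = [1/T1(sample) − 1/T1(buffer)]/c for every tube, with times in seconds and c in mM Gd, and graph the values with error bars against log c.

A peptide with a level graph can be described by one slope. For one with a rising graph, report the whole curve. Choose between them using the values nearest your expected tissue level.

This behavior has been inferred for only a few peptides, so the graphs must decide whether it applies to yours. Binding and retention in cartilage will also affect contrast, so confirm your choice in explants.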